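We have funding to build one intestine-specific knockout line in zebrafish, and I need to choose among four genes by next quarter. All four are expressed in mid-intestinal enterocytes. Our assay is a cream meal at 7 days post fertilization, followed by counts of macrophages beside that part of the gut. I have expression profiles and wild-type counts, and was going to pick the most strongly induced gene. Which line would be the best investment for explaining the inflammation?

Choose after you have seen what lowering each gene does, because strong induction does not show that a gene drives the response. You can do this quickly by adding standard morpholinos to the fish water.

Screening by egg injection could discard your best candidate, since the effect has mostly lapsed by day 7. Nor do you need to budget for gavage or cell-penetrating conjugates. The specialized enterocytes of the mid-intestine take up plain oligo by pinocytosis, and a sufficient share gets out of the endosomes to reduce expression.

1. Obtain two independent oligos per gene, plus matched controls.
2. Start soaking siblings on day 6 at 20 µM. Each 5 ml dish needs 100 nmol.
3. Offer cream or control food after 24 hours, and hold the oligo concentration steady until scoring. Allow about 48 hours of exposure for long-lived proteins.
4. Define the scoring region with fluorescein-tagged oligo. It should coincide with histochemical staining after a two-hour soak in horseradish peroxidase at 10 mg/ml. Check by cytometry that the label is in cytokeratin-positive epithelium and absent from macrophages and neutrophils.
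5. Measure each knockdown locally. For splice blockers, run quantitative RT-PCR on fluorescent cells sorted from 50–100 guts, against tagged controls. For translation blockers, assay protein. The published basis is narrow, and your four genes may respond unequally.
6. Count macrophages along that region, and calculate the cream-induced increase for every oligo.
7. Take promising candidates through a dose series spanning 20 µM. Mix fluorescent microspheres into the food to rule out changes in eating or transit.

Fund the gene for which both oligos blunt recruitment in a dose-dependent way while feeding stays normal. Keep the others on your list, because partial loss in one segment can miss a role that a complete, gut-wide knockout would reveal.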